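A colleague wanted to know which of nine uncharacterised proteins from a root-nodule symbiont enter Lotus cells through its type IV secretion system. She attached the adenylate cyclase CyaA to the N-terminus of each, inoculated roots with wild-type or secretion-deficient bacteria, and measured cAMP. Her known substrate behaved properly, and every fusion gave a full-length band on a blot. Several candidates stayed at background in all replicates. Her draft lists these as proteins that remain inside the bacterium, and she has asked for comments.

Those candidates should be listed as inconclusive until she has also tested them with CyaA at the C-terminus. Her design follows the usual rule that type IV signals are C-terminal, but some substrates are delivered efficiently only when the reporter is on that very end. CyaA might cover a signal, alter folding or obstruct a chaperone. A good blot excludes none of these, and each replicate carries the same bias.

I would finish the screen as follows.

1. Complete the pair, CyaA–candidate and candidate–CyaA, for every unresolved protein. Use the same promoter and backbone, with a stop codon only at the end of the whole fusion. Do not let a relative stand in for any candidate, since proteins sharing a domain can prefer opposite orientations. Existing controlled positives need no second construct.
2. Include CyaA alone and the known substrate in its validated orientation. Leave truncations until a working orientation is known.
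3. Confirm expression, then assay each fusion in the wild type and the secretion mutant.
4. Set background from her own uninoculated and reporter-only roots, because published cutoffs belong to other setups.
5. Score the orientations separately, without averaging. Either one supports delivery if it is reproducibly above background and falls clearly in the mutant.
6. Where both are expressed and negative, write "translocation not detected" and give the orientations and sampling times. This requires a positive control that shows secretion dependence in the same assay, as would a negative with any other reporter.

The evidence for this orientation effect comes from very few proteins, so I cannot predict whether any of her calls will change. The new constructs will tell her. If a protein works only with C-terminal CyaA, she can claim delivery, but she will not have shown that its signal is N-terminal.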